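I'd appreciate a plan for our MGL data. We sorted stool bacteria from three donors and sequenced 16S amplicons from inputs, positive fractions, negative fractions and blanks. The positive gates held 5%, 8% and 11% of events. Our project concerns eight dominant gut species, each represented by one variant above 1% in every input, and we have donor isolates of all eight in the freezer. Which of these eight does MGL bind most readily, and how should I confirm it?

A standard enrichment ranking will answer this. Input filtering loses candidates when you are searching for any binder and some organisms become detectable only after sorting. Those need separate culture tests, even if they look like contaminants. Your eight species are all above 1% in every input, so none can be lost that way, and you need no additional list.

1. Extract the eight variants from the tables, keeping their abundances relative to the whole sample. Rescaling them to sum to 100% would distort the calculation. Make the routine check that blanks are not contributing appreciably to their reads.

2. Estimate binding probability for each species and donor as f × p / u. Here f is 0.05, 0.08 or 0.11, p is abundance in the positive fraction, and u is abundance in the input. For illustration, a species at 2% of the input and 10% of the positive fraction scores 0.4 when f is 0.08.

3. Rank by the mean of the three donors, and show the individual values so that disagreement is visible. Plot scores against input abundance to check that the two do not track each other.

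4. Grow your isolates, starting with the highest scorers. Confirm that each matches the variant you scored, because close relatives can differ in binding.

5. Run flow cytometry at the MGL concentration used for sorting and over a dilution series. Include unstained cells and cells given only the detection antibody.

6. Repeat the staining with 100 mM GalNAc and, in another tube, with 10 mM EGTA. MGL recognition depends on both sugar and calcium, so both treatments should reduce the signal. Count unblockable staining as nonspecific.

7. Report the ranking and culture results as a comparison of these eight residents. If a high scorer fails to stain, leave its status open, since growth in broth can change its surface glycans.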